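Dear Tomas,

An oceanographer would naturally assume that a prefilter rated at twenty times a cell's width lets that cell through. Fibrous cartridges can nevertheless remove a substantial share, probably by trapping cells deep in the material. The water flows normally, and the loss emerges only when the wanted cells are counted before and after.

The wider point is that a preparation can look successful by one measure while shedding the very thing sought. I thought of this on reading your plan.

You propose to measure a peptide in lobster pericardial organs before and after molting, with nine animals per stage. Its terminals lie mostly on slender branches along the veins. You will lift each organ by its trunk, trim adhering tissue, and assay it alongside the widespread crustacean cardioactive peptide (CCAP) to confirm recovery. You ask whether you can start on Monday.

Lifting and trimming do the cartridge's job, and the slender branches are what they might remove unintentionally. Normal CCAP would tell you as little as normal water flow. Should the branches break more often after molting, you would announce selective release that might never have occurred.

I can't say that lobsters behave this way, but shore crab organs become very fragile around the molt. Their ecdysis-triggering hormone is concentrated in easily lost regions, and dissection alone can feign about 95% depletion. CCAP misses it because it doesn't share that distribution.

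Spend Monday on a pilot. From animals at one stage, take one organ complete and trim its partner's branches. If your peptide drops while CCAP holds, that control is inadequate. In the main experiment, check the branches before extraction, use only intact organs, and list exclusions for each stage.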